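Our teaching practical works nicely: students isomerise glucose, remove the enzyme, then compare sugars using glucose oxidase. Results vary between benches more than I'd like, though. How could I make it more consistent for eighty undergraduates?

I'd start by standardising the dilutions and the glucose oxidase step, where most bench variation usually arises. Isomerisation converts only about half the glucose at best, and students measure fructose by difference, so small pipetting errors become large errors in the result.

1. Prepare everything centrally. Aliquot one batch each of buffer, sugars and assay reagent. Make glucose solutions the day before, because the oxidase uses only the beta anomer and fresh solutions read low in short assays.
2. Keep the pipetting easy. Use volumes of at least 50 µL, prescribe one dilution scheme, and have students check their technique by weighing water.
3. Read the assay at its endpoint. With a typical peroxidase-coupled reagent, allow about 30 minutes at 37 °C, confirming beforehand that the colour has plateaued. Keep absorbances between about 0.1 and 1.
4. Give each bench its own calibration. Include a blank, four or five standards and their untreated glucose, all in duplicate on the same instrument. Expressing results relative to the untreated sample cancels much of the bias.
5. Control the isomerisation. Dispense the enzyme for them, by weight if it is immobilised, and use shared water baths, typically at 60 °C, with prewarmed, capped tubes. Running close to equilibrium makes timing much less critical.
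6. Stop every reaction the same way. Cool the tubes on ice at a fixed time and remove the enzyme immediately, since slow separations otherwise get extra reaction time.

To find where your scatter comes from, give every bench the same centrally isomerised sample to dilute and assay alongside their own. If those results vary just as much, concentrate on pipetting and the assay. If they agree, look at the isomerisation. That sample also rescues anyone whose reaction fails.

With eighty students, stagger the starts to avoid spectrophotometer queues, or read everything on a plate reader. Collect raw absorbances in a shared spreadsheet so demonstrators can spot dilution mistakes while there is time to repeat them.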